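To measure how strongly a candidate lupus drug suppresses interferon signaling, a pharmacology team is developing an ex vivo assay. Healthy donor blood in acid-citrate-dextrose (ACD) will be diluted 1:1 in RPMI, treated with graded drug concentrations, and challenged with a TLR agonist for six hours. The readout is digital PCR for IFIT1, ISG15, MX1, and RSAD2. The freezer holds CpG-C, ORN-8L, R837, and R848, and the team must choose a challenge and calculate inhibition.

Let U be a gene's normalized expression without stimulation, S its expression with agonist, and D its expression with agonist plus drug. The inducible signal is S − U, and the drug removes S − D. Percent inhibition is therefore 100 × (S − D)/(S − U), which is meaningful only when S clearly exceeds U.

Experience with isolated mononuclear cells suggests CpG-C as the challenge. In ACD blood at six hours, however, the oligonucleotides CpG-C and ORN-8L tend to drive IL-1/NF-κB genes while leaving interferon genes near baseline. The denominator then approaches zero, and the estimate becomes noise.

It follows that the team should choose R837 or R848, small molecules that induce interferon in this matrix. R848 will also cause inflammation. If the question specifically requires TLR9, use mononuclear cells.

This guidance rests on limited evidence, and laboratories have had mixed results. Check it by titrating the agonists in blood and mononuclear cells from the same donors, with recombinant IFN-α confirming responsiveness. Track IL1B, IL6, and TNF separately, and look for S/U of at least two in the interferon genes before testing the drug.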